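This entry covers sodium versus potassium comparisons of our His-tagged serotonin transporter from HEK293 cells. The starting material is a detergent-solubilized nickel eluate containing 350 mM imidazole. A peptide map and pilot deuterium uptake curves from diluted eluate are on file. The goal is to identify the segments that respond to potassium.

1. Dialyze into each ion buffer, keeping detergent and lipids unchanged. Matched dilution is insufficient because imidazole can elevate uptake selectively in potassium, including in TM10 and the TM12/C-terminal helix.
2. Check ligand binding, since handling can inactivate transporters.
3. Before trusting the pilot curves, label both states with and without imidazole at the pilot's concentrations and pH. A sodium-only control can look reassuring despite bias.
4. Subtract the imidazole-free potassium-minus-sodium difference from its add-back counterpart to quantify that bias.
5. Assign only imidazole-free differences to the ions, because real and artificial increases can share a region.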